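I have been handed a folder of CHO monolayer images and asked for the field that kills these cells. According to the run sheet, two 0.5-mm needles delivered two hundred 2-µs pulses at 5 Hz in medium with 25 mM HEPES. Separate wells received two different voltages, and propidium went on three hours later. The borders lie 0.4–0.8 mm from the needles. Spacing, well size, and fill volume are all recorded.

My plan is to match each border to a simulated field, so I need to know whether both can be trusted. The simulation becomes doubtful when lethal trains of unipolar pulses, roughly 100 µs or longer, cover a thin cathode with insulating gas. That would call for a wider cathode and new plates. These pulses lasted 2 µs, comfortably within the range of 10 µs or less where matching 0.5-mm needles serve.

The border becomes doubtful when staining comes within minutes, before cells reseal, or the next day, after detachment and repopulation. Three hours avoids both. I can analyze the folder as it stands.

1. I will model the recorded needles, well, and liquid depth with 1 V applied, then export the field about 5 µm above the bottom.
2. On each image, I will draw the line joining the needles and measure perpendicular to it, from the anode center to the border. That distance is r. I use the anode because cells sometimes peel off around the cathode.
3. I will look up the field per volt, e(r), and multiply by that well's voltage to get the threshold, V × e(r).
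4. I will compare the two voltage groups. The higher setting should push the border outward and return the same threshold.
5. I will replay the stronger train with a thermochromic sheet under the tips to check heating.

Experience with this approach is mixed between labs, so it needs confirming on our bench. The voltage comparison does much of that, and I can watch the needles during the heating check. If nobody has timed lesion development in our CHO stock, I will stain spare wells at intervals up to 24 hours to confirm when it peaks after resealing.

I will report the value for two hundred 2-µs pulses at 5 Hz in monolayers. Applying it to tissue would take separate validation.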